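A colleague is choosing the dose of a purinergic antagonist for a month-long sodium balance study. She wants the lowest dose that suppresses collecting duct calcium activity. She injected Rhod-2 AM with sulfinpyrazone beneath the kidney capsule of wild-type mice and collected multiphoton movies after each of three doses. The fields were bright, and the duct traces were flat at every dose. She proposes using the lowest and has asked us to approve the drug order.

Reading flat traces as suppression is the natural approach, but it assumes that the cells contain indicator. Subcapsular Rhod-2 AM scarcely labels collecting ducts, with or without an anion transport inhibitor. The brightness probably comes from proximal tubules, and an inactive drug could have given the same traces. Hold the order, and compare duct cytoplasm with an uninjected region.

Repeat the dose series with micropuncture loading. Through a fine glass pipette, slowly infuse roughly 100–200 µM dye into distal tubules or the neighbouring interstitium at several positions. Leave 30 minutes for ester cleavage, then verify cytoplasmic labelling and luminal flow. These settings need piloting.

Film matched intervals before and after each dose, and include vehicle mice. Some properly loaded cells should oscillate on their own, reaching around triple their trough fluorescence, so neither one peak nor a brief lull demonstrates a drug effect. Choose the dose from per-mouse reductions in peak frequency and mean F/F₀ relative to vehicle. Avoid ranking doses by the percentage of active cells, which uneven loading can distort. Measure lumen width too, since altered urine flow could change calcium indirectly.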